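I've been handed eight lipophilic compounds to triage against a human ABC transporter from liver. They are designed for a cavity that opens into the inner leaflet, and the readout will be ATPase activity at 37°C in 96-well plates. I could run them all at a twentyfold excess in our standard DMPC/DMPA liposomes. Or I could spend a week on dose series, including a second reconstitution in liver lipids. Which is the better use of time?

None of these compounds meets the protein straight from solution. Each has to get into a surrounding layer first, and layers differ in what they let in. Behind an unreceptive one, a vulnerable target seems untouched. I remember that hepatitis E virus can carry a membrane cloak that hides its shell from antibodies, so that good sera score as negative.

My cloak would be the liposome lipid, and my loss would be useful compounds struck off the list. I can't just dissolve it away, since I want the transporter's behaviour in a membrane.

For a bacterial relative, an inhibitor that works at tenfold excess in native-like POPE/POPG can need about 300-fold in DMPC/DMPA, possibly because it enters that bilayer badly. I don't know that this carries over to a human protein, but I couldn't trust a negative at twentyfold.

I'll take the week. Both reconstitutions get the same lipid-to-protein ratio, a basal activity check and their own solvent controls. I'll titrate from equimolar to at least 300-fold after an hour's preincubation, treat effects confined to the top doses as possible membrane damage, and rank the compounds in whichever mixture responds at low doses.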